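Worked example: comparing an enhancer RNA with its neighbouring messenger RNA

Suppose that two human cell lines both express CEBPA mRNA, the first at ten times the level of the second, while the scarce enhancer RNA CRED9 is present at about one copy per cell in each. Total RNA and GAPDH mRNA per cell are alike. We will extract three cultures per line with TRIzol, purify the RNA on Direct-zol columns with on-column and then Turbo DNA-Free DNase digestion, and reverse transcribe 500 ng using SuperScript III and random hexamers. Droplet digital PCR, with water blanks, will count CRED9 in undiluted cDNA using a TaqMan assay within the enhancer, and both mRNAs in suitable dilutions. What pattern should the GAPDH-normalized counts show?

Droplet digital PCR divides a sample among thousands of droplets and calculates the number of templates from the fraction that amplify. It can therefore count a scarce transcript, provided that enough molecules go in. At roughly 10–20 pg of RNA per cell, 500 ng represents 25,000–50,000 cells and about as many CRED9 molecules. Even with incomplete reverse transcription and only a tenth of the cDNA in each well, we can expect several hundred to a few thousand copies, which is ample.

An assay within the enhancer also recognizes genomic DNA, and water blanks would not reveal it. Since a cell holds two or more DNA copies of the locus and only one of the RNA, could we be counting DNA and making the lines look alike for that reason? To rival the cDNA, something like a tenth or more of the original DNA would have to survive intact across the amplicon. Here the RNA is purified and then digested twice, the second time in solution, which should leave well under 1%. That is at most a few hundredths of a copy per cell, too little to alter the comparison.

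Random hexamers prime CRED9 whether or not it has a poly(A) tail, and each target should be copied with similar efficiency in both lines. Because total RNA and GAPDH per cell are alike, the normalized counts will follow copies per cell once we correct for dilution.

**CEBPA/GAPDH should be about ten times higher in the first line, while CRED9/GAPDH should be very low and about equal in both.** The ratio of CRED9 to CEBPA will thus be about ten times higher in the second line. In this pair of lines, the steady-state amount of the enhancer RNA does not track that of its neighbouring mRNA.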